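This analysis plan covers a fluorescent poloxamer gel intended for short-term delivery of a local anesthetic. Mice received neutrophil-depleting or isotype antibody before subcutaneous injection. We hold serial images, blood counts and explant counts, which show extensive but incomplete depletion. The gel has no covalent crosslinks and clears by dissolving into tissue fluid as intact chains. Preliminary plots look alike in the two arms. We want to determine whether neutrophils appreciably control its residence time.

Signal declines as labeled polymer leaves the injection site, so each curve reflects the process that releases the chains. When release requires oxidative cleavage, depletion can be misleading, because a small remnant of neutrophils may produce enough oxidant to sustain it. Such materials call for disabling the oxidative burst and following ablation through recovery. This gel dissolves as intact chains, leaving no cleavage step for surviving neutrophils to sustain. We will therefore compare the arms directly.

1. We will subtract background and divide each animal's readings by its early baseline.
2. We will interpolate the time to 50% signal for each mouse and note any initial plateau.
3. We will summarize blood and explant counts to document that the antibody worked.
4. We will estimate the ratio of depleted to control half-lives, with a 95% confidence interval.

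If the interval excludes changes large enough to affect dosing, we will conclude that neutrophils do not appreciably control residence time. A wide interval will be reported as imprecise. No additional mouse strains or transplantation experiments are needed.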